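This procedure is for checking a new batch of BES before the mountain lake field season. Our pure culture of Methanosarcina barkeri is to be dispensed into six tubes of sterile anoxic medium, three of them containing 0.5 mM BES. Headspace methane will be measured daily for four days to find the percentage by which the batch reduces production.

These tubes contain a single methanogen and no oxygen. BES raises net methane production in about a third of oxygenated mountain lake water incubations, but that concerns mixed natural communities, so the standard calculation applies here.

1. Fit methane against time over the same interval for every tube, so that the rates are comparable.
2. Omit mcrA and 16S assays, because the only methane producer is already known.
3. Record 100 × (1 − mean BES rate / mean control rate) as the batch's percentage inhibition, since all the lost production belongs to this culture.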